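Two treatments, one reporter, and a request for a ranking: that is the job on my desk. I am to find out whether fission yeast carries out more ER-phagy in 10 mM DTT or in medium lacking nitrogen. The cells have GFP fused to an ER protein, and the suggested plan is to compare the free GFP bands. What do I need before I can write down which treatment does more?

I should start with what makes the band. ER has to reach the vacuole, and proteases then have to release the GFP. A weak band cannot tell me which step fell short. In this yeast, DTT can give less cleavage than starvation and yet more autophagosomes holding membrane cargo. That comes from just one comparison, with different strains and sampling times, but it is reason enough not to rank by bands.

DTT might partly inhibit the proteases, given that 8 mM blocks them in budding yeast. It might instead slow fusion with the vacuole. Imaging delivery is informative either way, so I will try that ranking first.

I will put Cpy1-mCherry into the wild-type reporter strain to mark vacuoles, divide a culture between the treatments, and sample at 12 and 24 hours. Each sample gets both imaged and blotted. From the images I want the proportion of GFP in vacuoles, and from the blot I want free GFP over total GFP. If DTT lowers cleavage while vacuolar signal holds or rises, that points to impaired proteolysis. If it lowers both, I will report lower delivery.

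To measure capture too, I need fusion-defective fsc1Δ cells given 12 hours of each treatment. I will harvest 50 OD600 units, fix with 1% glutaraldehyde and 4% potassium permanganate, dehydrate through graded ethanol, embed in Spurr's resin and section for electron microscopy. In more than 50 autophagosome-containing cells per sample, I will count ordinary autophagosomes and double rings, which are autophagosomes enclosing a membrane ring presumed to be ER. These counts do not depend on proteolysis, but they would overstate completed ER-phagy if fusion is slow, so they get their own column.

I will start building the two-color strain this week and base my ranking on its vacuolar signal, with cleavage and capture reported alongside.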